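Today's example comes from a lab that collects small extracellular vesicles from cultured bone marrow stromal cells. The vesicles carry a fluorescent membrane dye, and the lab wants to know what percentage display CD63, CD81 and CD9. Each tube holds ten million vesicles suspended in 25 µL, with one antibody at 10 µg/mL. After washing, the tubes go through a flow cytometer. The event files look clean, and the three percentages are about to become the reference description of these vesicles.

Test staining volume and vesicle input for each antibody before you accept those percentages. At the same antibody concentration and vesicle number, a 25 µL reaction can report only about a quarter of the CD63 positivity you would see in 100 µL, while CD81 and CD9 hold steady. You may object that antibody vastly outnumbers epitopes. That arithmetic does not prove complete labeling, and even doubling the concentration may not recover the missing positives.

So set up both volumes. In each, cross 2.5 to 20 µg/mL antibody with 2.5 to 10 million vesicles. Mix for 45 minutes at room temperature in the dark, remove free antibody with a 300 kDa filter, and gate against an isotype at each concentration. Watch the percentage positive, since brightness can stay flat while it changes. Keep the cheapest condition that more antibody, more volume and fewer vesicles all fail to improve.

The cause is unsettled, and the evidence comes from one melanoma line, so this comparison is how you learn whether your stromal vesicles behave alike.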